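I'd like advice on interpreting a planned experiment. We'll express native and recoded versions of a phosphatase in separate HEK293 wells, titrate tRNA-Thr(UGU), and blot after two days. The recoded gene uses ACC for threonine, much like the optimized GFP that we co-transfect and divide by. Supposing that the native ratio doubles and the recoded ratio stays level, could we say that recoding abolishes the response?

Your negative result would come from dividing one thing by another that closely resembles it, under a treatment reaching both. Shared changes cancel in that arithmetic. Lipid measurements suffer from this when knocking down the enzymes that make PIP2 also lowers the precursor used as its reference, masking a real loss.

Here the recoded phosphatase could be rising in step with GFP. If GFP doubled, your level ratio would mean a twofold gain, and the native gene's gain would really be fourfold. You could claim that recoding weakens the response, but not that it abolishes it.

Expect GFP to rise. This tRNA is scarce in HEK293 cells, and adding it increases optimized GFP even though textbook pairing gives ACC to another tRNA. Codon choice cannot establish that either construct is unaffected.

Quantify all three proteins against total protein, or an endogenous protein checked against it, and calculate each fold change from zero dose. Include a GFP titration without phosphatase, average independent transfections, and compare the variants by the size of their responses.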